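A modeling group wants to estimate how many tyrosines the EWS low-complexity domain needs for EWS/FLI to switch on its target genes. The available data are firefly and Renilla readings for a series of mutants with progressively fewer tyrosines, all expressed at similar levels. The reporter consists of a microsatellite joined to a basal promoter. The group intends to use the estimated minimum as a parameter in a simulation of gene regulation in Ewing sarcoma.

The natural first move is to plot induction against tyrosine count and find where it vanishes. Consider, though, what produces each reading.

Firefly output reflects transfection, baseline promoter activity and the mutant's effect on that promoter. Dividing by Renilla corrects for transfection. Dividing by the empty-vector ratio corrects for baseline and gives F. Uninduced F is one, so relative activity is (F_mutant − 1)/(F_wild-type − 1).

Promoter context cancels only if it affects mutant and wild type proportionally. It need not, since a mutant nearly silent on an isolated repeat can match wild type on the native promoter. The fitted minimum could therefore be too high. Evidence for this is sparse, so context must be varied directly.

Measure the whole series on both the isolated NR0B1 repeat and about 1.6 kb of native promoter containing the same allele and start site. Fit each separately, using an EWS-domain deletion to define inactivity. Because endogenous activity may be partial where the reporters disagree, base the simulation parameter on depletion, rescue and RNA sequencing, benchmarked against wild-type rescue.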